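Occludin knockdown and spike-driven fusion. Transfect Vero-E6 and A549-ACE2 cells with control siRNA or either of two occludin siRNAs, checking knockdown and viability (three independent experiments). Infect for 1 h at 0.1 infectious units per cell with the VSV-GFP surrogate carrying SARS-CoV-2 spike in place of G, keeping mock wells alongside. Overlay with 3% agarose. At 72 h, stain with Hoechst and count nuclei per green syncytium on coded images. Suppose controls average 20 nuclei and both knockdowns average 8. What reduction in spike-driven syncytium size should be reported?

My first question is whether anything besides spike could be fusing these cells. VSV has its own fusogen, G, but that gene has been replaced. Any G carried over from making the stock would need acidic conditions and would not be replenished, so it could hardly build 20-nucleus syncytia over three days. The remaining viral proteins are not fusogens. Matrix protein rounds and eventually kills cells, but it is present in every infected group, and GFP simply fills the shared cytoplasm.

Next I wonder about the agarose. A 3% overlay is stiff, and it could injure the monolayer if poured too hot or tear off syncytia if lifted. To turn 20 nuclei into 8, though, it would have to damage the knockdown wells heavily and selectively. Every well gets the same overlay, and injury on that scale should show in the mock wells. Its main effect is to restrict free virus, which favours the local spread I want to measure. Hoechst diffuses through agarose and arrives too late to affect fusion.

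Then there is the transfection. Lipid and siRNA can thin a monolayer or provoke antiviral responses, leaving fewer cells to recruit. The control siRNA shares that handling, viability is checked, two separate sequences agree, and Vero-E6 cells cannot make type I interferon, so I see little room for an artefact this large. Reduced initial entry would mainly give fewer green foci, whereas I am counting nuclei within each one.

I would therefore report a 60% reduction in mean spike-driven syncytium size, calculated as (20 − 8)/20, for each occludin siRNA relative to control. I would give it separately for each cell line as nuclei per syncytium at 72 h, with uncertainty taken from the three independent experiments.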